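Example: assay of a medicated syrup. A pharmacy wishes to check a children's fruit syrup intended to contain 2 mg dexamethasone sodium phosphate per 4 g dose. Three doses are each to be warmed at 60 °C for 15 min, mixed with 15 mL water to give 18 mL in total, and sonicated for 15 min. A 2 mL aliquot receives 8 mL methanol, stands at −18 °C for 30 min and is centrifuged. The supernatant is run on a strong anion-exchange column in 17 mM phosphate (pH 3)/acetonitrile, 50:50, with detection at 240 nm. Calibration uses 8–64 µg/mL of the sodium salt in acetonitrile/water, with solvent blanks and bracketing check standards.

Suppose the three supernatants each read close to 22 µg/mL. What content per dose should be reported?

The aliquot is diluted from 2 mL to a nominal 10 mL, so 22 µg/mL in the supernatant corresponds to 110 µg/mL in the extract. Over 18 mL, this gives 1.98 mg. The reading lies well within the calibration range, and the standard is the same sodium salt as the stated dose, so no salt conversion is needed.

The samples contain syrup while the standards do not, so solvent blanks and check standards cannot reveal co-elution or loss during precipitation. To matter, either would need to shift the result by roughly 5–10%. Sugars barely absorb at 240 nm, and fruit acids absorb weakly. Preservatives such as benzoate and sorbate absorb more strongly, but at pH 3 they are largely uncharged and should be poorly retained, while the drug's phosphate remains anionic. Loss into the pellet is also unlikely to be large, since the drug is very dilute, remains soluble in 80% methanol and has little reason to bind precipitated pectin. A large error in either direction would also need an opposing error, in the assay or the preparation, to land on the intended value. A drug-free syrup and a spiked portion would document this when the method is validated.

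The samples also undergo a volume change that the standards do not. Methanol and water contract on mixing, so the nominal 10 mL is roughly 2–3% smaller, and injecting the supernatant while still cold would add a little more upward bias. This is too small to alter the conclusion, and letting it reach room temperature removes the thermal part.

The content should be reported as about 2.0 mg of dexamethasone sodium phosphate per 4 g dose. The calculated value is 1.98 mg, or 99% of the intended amount, so the syrup is on target.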